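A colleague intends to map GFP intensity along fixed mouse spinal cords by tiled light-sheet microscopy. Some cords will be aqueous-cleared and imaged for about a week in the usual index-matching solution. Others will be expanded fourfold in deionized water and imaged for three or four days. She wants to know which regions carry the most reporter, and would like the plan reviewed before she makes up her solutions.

A tiled volume is collected one piece at a time, so each region is recorded at a different point in the run. In these cord preparations, GFP fades in plain matching solution or water, and late regions come out dimmer than early ones. Once stitched, that difference looks like anatomy.

The main change I recommend is to include 1% (w/w) EDTP, also called Quadrol. Fading is visibly reduced, and the signal appears stable over runs as long as hers. She should proceed as follows.

1. For the cleared cords, remove the lipids first. Then equilibrate in a solution containing, by weight, 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine and 1% EDTP.
2. Embed those cords in 2% agarose prepared with the same solution, EDTP included.
3. If the imaging bath is aqueous, consider supplementing it as well. This is a reasonable guard against washout, although its value has not been demonstrated.
4. For the expanded cords, dissolve 10 g of EDTP in 990 g of deionized water. Use this both to swell the gels and to image them.
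5. Confirm tissue size, refractive index and expansion factor in the new media. This dose hardly alters the area of uncleared slices, but cleared tissue and swollen gels may respond differently.
6. Use the lowest exposure that gives usable images, because some bleaching continues.

She needs no preliminary fading comparison for GFP in these two preparations. If she later changes the label, tissue or recipe, she should image neighboring slices in fresh medium with and without EDTP, at fixed settings, after one hour and after the full duration and light dose. A higher final-to-one-hour ratio in the same fields would justify using it there.

For the present cords, I recommend going ahead with EDTP in the matching solution, the agarose, and the expansion and imaging water.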